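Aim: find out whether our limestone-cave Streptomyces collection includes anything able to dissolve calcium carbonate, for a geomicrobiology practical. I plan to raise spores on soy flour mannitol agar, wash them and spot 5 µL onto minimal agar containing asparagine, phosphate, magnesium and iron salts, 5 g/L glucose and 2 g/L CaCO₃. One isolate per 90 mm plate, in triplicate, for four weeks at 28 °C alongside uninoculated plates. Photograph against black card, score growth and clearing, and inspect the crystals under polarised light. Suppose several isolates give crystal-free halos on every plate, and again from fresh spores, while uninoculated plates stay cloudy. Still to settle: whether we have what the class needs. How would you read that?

We can first ask whether a colony could make enough acid to explain a halo. A plate of roughly 25 mL holds about 0.7 mmol of glucose and 0.5 mmol of calcium carbonate. A halo 2 cm across covers about a twentieth of the plate, so clearing it removes roughly 25 µmol of carbonate and needs 25 to 50 µmol of protons. Converting a few percent of the glucose into organic acids would do that, and four weeks allows small molecules to diffuse centimetres.

Could the crystals vanish without the organism? Calcium carbonate dissolves in water at only tens of milligrams per litre, against the 2,000 supplied. Medium ingredients may shift that somewhat, but the uninoculated plates share those ingredients and stay cloudy. Acid carried over in 5 µL of washed spores would be negligible. A change in agar transparency could mimic clearing in a photograph, but would leave birefringent crystals visible under polarised light, and these halos have none.

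Asparagine breakdown can release ammonia, raising the pH and redepositing carbonate once glucose runs low. That could hide a weak dissolver, but it would not undermine the positives. Likewise, 5 g/L glucose is far richer than most cave surfaces, which would matter if we were claiming that these strains erode limestone underground. The practical only needs organisms able to dissolve carbonate under known conditions. With one isolate per plate and repeats from fresh spores, we can also attribute each halo to its strain.

I would read this, with high confidence, as showing that several isolates dissolve calcium carbonate on this medium. The risk of a misleading positive looks small, so you have what the class needs and can go ahead as planned.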